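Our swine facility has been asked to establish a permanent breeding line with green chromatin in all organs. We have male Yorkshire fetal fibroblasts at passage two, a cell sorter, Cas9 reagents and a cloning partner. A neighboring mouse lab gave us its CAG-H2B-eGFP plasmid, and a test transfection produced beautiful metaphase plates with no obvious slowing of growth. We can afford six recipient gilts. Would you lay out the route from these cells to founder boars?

The standard route is to integrate that plasmid and clone a bright colony, but it could cost you the boars before they breed. Pigs expressing H2B-eGFP strongly from CAG can appear normal at birth and then develop axonal degeneration, with hind limb lameness, tremor and ataxia, at three to five months. Neither good growth in a dish nor tolerance in mice rules this out.

The most useful change is to lower expression by borrowing the endogenous beta-actin (ACTB) promoter. Expect nuclei about half as bright and still easy to image on a conventional fluorescence microscope.

First, direct Cas9 to the ACTB 3′ untranslated region, leaving the coding sequence, stop codon and polyadenylation signal intact.

Second, assemble a circular donor in this order: a roughly 1 kb left arm, the encephalomyocarditis virus internal ribosome entry site, porcine H2B-eGFP, and a roughly 1 kb right arm. It must lack a promoter, an extra polyadenylation signal, a drug marker and an intact guide target.

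Third, cotransfect your fibroblasts and sort around day four, when about 2% should fluoresce. Expand them as single cells.

Fourth, verify both junctions and one wild-type allele with primers beyond the arms. Send your partner heterozygous colonies with uniform nuclei, without ranking them by intensity.

Fifth, watch the founders and their offspring walk regularly until well past five months, and delay herd expansion until then. Any affected pig needs brain, spinal cord and muscle pathology. Use wild-type sows, which should give about half carriers, because homozygotes remain unassessed.

Finally, confirm that GFP coincides with DAPI in cryosections of each organ. Use anti-GFP antibody on paraffin sections, which lose native fluorescence.

Overexpression is the probable explanation, but integration and selection effects have not been excluded, and no safe threshold is known. That is why the gait checks matter even with this design.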